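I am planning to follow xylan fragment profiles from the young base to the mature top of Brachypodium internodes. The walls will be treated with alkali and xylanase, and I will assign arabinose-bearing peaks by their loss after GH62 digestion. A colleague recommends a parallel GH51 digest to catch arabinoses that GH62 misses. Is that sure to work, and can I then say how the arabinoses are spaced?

Yes, in short fragments of alkali-treated grass xylan, there is a GH51 that removes single α-1,3-arabinoses from consecutive xyloses, and a GH62 that leaves them while removing isolated ones. That GH62 also leaves arabinose in a fragment with 4-O-methylglucuronic acid one xylose towards the reducing end. Relying on it alone would undercount arabinose. Other members of these families need not behave alike, and laboratories have obtained different results, so your own pair needs testing.

1. Begin with a mixture of XA3XX, which has one arabinose, and XA3A3X, which has an adjacent pair. Incubate separate portions with 2 μM GH62, 2 μM GH51 or no enzyme for 24 h at 21 °C.

2. Track the two starting peaks individually. Both give xylotetraose, so the product cannot tell you which was digested. This is the deciding check: GH62 should leave only the paired fragment, and GH51 should consume both. With any other outcome, draw no conclusions about spacing from these enzymes under these conditions.

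3. Apply the same three treatments to each internode segment. If the check passed, take neighbouring side chains as your working interpretation of peaks that only GH51 removes.

4. Confirm those assignments by matching the debranched products to linear standards and placing the side chains by tandem mass spectrometry. Use NMR for any that stay ambiguous.

5. For peaks that survive both enzymes, consider arabinose capped with xylose, which neither removes. Test with a cap-removing GH3 xylosidase, such as CgGH3 at 2 μM for 24 h at 21 °C. An unchanged peak could still carry a capping sugar.

Order the GH51 and both reference fragments, and run that mixture before you commit any internode material.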